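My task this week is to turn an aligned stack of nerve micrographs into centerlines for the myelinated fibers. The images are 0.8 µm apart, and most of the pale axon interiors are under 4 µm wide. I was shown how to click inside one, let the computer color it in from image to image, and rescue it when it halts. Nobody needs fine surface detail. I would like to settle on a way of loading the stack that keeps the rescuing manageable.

A stack like this comes from slices that are cut, stained and photographed, then brought back into register. Each profile therefore differs from the last through both real wandering and leftover distortion. The computer bridges that difference with a single seed point, and my small axons leave it very little room to miss.

That makes loading fewer images a poor bargain. I would take fewer steps, but the failure rate would rise more than enough to cancel the saving. I should expect roughly a third more rescues at double spacing, and approaching half more at triple. A calculation from tilt alone would overlook the irregularities responsible.

So I will load everything, propagate each fiber at 0.8 µm, and inspect the centerlines for silent jumps. My workload estimate will be fibers × images × the stop rate from a short run.

Those proportions are only loosely established. If I am still tempted to thin the stack, I will repeat that run with identical, representative fibers at 1.6 and 2.4 µm and count all halts over the same distance.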